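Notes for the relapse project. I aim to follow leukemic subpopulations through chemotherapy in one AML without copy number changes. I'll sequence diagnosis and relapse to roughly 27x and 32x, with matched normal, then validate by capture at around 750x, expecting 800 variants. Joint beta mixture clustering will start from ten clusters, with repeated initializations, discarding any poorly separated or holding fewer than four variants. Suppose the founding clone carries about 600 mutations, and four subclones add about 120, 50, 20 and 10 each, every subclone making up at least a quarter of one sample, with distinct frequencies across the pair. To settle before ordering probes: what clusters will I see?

The first question is whether the smallest subclone supplies enough mutations to survive the four-variant cutoff. Discovery is the limiting step, since capture only measures variants already found.

In a diploid genome, a heterozygous mutation in a quarter of the cells has an allele frequency of 12.5%. That gives roughly three or four supporting reads at 27x to 32x. If calling needs about three reads, roughly 70% of such mutations will be found. Even in this worst case, the ten-mutation subclone should contribute about seven variants, and falling below four is unlikely. A higher cell fraction, or presence in both samples, improves recovery. The subclones with 20, 50 and 120 mutations have ample margin. Too few mutations is therefore not a practical concern for these clones.

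At 750x, the sampling standard deviation is roughly 1.2 percentage points at an allele frequency of 12.5%, and 1.8 points at 50%. Groups with distinct frequencies across the pair should be tight and separable, with no copy number changes to displace them. Ten starting clusters are enough, surplus components should empty out, and repeated initializations guard against a poor fit.

Order probes for all candidate variants. Expect five clusters: a founding cluster of about 600 mutations, near 50% in both samples if they are pure, and four subclonal clusters of up to about 120, 50, 20 and 10.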